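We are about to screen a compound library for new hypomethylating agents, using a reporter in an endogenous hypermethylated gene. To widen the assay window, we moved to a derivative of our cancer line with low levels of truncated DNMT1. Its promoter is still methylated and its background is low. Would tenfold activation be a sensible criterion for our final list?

Tenfold activation can nominate candidates, but only promoter bisulfite sequencing should put them on that list. In cells like yours, an EZH2, EED or class I HDAC inhibitor can clear that bar alone while leaving methylation in place. The likely reason is that the remaining DNMT1 maintains methyl marks but is a poor scaffold for histone-modifying repressors, so a quiet gene is easily switched on.

Before screening, titrate a DNMT1 inhibitor, tazemetostat (around 1 µM) and mocetinostat (around 300 nM) for 72 hours in the derivative and its parent. Normalize each line to its own vehicle. Expect DNMT1 inhibition to give the largest response, and the other two to act mainly in the derivative.

Then sequence the promoter after treatment with each hit. Where methylation holds, investigate chromatin derepression by ChIP and by qPCR of other methylated genes. A UHRF1-hypomorphic counterscreen may help remove such compounds early. The evidence covers just one allele and cell background, so let your own titrations set the cutoff.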